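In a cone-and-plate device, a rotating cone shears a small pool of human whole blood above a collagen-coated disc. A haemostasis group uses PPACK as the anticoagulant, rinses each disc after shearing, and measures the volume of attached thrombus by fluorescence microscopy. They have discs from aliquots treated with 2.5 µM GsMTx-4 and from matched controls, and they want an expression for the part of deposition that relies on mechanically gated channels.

Measure the effect of GsMTx-4 with P2X1 already fully blocked by 1 µM NF449. The reason follows from what builds each deposit.

Write volume as V(p, m), where p is the activity of ATP-gated P2X1 and m is the other activity sensitive to GsMTx-4. Ectonucleotidases preserve P2X1 function in whole blood, so the control is C = V(1, 1).

GsMTx-4 lowers m to some value r, but at 2.5 µM it also removes about 40% of the P2X1 calcium response. Hence G ≈ V(0.6, r). Both inputs have changed, and 1 − G/C can overstate the role of m. This matters because losing P2X1 entirely can cost around a third of thrombus volume. That size rests on limited evidence, so measure it in your device.

Now hold p at zero. NF449 gives N = V(0, 1), and both drugs give NG = V(0, r). Only m differs, which leads to this procedure.

1. Establish that p reaches zero. In Fura-2-loaded washed platelets with external calcium and 0.32 U/mL apyrase, NF449 must abolish the response to 10 µM α,β-methylene ATP. Assay your GsMTx-4 dose there too.
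2. Prepare solvent-matched C, G, N and NG aliquots from every donor, allowing thirty seconds of GsMTx-4 pretreatment. Shear them identically and measure volumes.
3. Compute 100 × (1 − NG/N) per donor, which is the percentage lost under P2X1 blockade.
4. Compute 100 × (N − NG)/C, which refers that loss to untreated deposition. Since V need not be additive, neither figure's gap from the simple estimate purely measures off-target action.
5. If N matches C, look for desensitised P2X1 or inactive antagonist.
6. Check shear dependence by confirming that GsMTx-4 spares collagen-induced aggregation in stirred suspensions.

The derived quantity is the P2X1-independent, GsMTx-4-sensitive component. Identifying m with Piezo1 takes genetic evidence.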